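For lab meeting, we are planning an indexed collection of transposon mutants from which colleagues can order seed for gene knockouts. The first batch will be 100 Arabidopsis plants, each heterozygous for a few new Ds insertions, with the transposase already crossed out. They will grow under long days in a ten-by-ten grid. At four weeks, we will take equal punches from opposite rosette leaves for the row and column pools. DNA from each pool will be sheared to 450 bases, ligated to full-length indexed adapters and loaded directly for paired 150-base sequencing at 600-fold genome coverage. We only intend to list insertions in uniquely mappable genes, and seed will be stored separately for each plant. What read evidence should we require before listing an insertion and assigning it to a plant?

We would ordinarily ask for several junction reads in one row and one column, so let's check that our material supports that.

A heterozygous insertion occupies one of 20 chromosome copies in a pool, giving 600/20 = 30-fold coverage. If a split read needs 20 bases on each side, we expect about 30 × 110/150 = 22 per junction, or 22 × 2 = 44 across both ends. Even a plant contributing half its share should give 44/2 = 22.

Could we be seeing somatic insertions that never reach the seed? With the transposase gone, new jumps should have stopped, and row and column evidence comes from different leaves. Mismapping is largely handled by restricting ourselves to unique genes.

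Could artifacts supply several reads? We have no PCR to multiply a ligation chimera, and independent chimeras should not share a breakpoint in two pools. Index misassignment could leak an occasional real read into another pool, but should fall far below the true signal.

The grid also assumes that each insertion belongs to one plant. Siblings could share one, and two positive rows with two positive columns give four possible addresses. We would see that ambiguity directly, as we would a widely shared donor site.

So we should require at least five distinct fragments supporting the same uniquely mapped site in each of exactly one row and one column. Each pool should include a split read, and the combined evidence should show both Ds ends, normally with the eight-base target duplication. Isolated reads elsewhere can be ignored. Our one precaution is to hold back sites with substantial support in extra pools, or only one end, until junction PCR on the candidate plants resolves them.

I am confident this will correctly place nearly all single-plant insertions in mappable genes, with about three quarters of each plant's selfed seed carrying the insertion.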